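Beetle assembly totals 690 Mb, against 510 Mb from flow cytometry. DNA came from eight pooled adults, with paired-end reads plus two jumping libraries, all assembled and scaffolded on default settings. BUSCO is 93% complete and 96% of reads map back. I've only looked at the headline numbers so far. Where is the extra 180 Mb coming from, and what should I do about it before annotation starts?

The excess is most likely uncollapsed haplotypes. Eight adults contribute up to 16 copies of each locus, and divergent alleles assemble separately. Neither headline number would reveal this, as complete BUSCOs include duplicates. Inflated gaps and contamination are the next candidates.

1. Count the Ns first, since it takes seconds. If ungapped length is near 510 Mb, gaps explain it. Re-estimate jumping library insert sizes and orientation by mapping, remove paired-end contamination, and rescaffold.
2. Check duplicated BUSCOs and read depth. Duplication above roughly 5%, plus scaffolds at half depth or less that align to longer ones, indicates haplotigs. Run Redundans or purge_dups on the contigs, then rescaffold. Set any depth cutoffs by eye, because pooling blurs the peaks.
3. Plot GC against coverage with taxonomic hits in BlobToolKit. Remove clear microbial and food scaffolds, but keep beetle scaffolds carrying isolated bacterial hits.

If none of these accounts for it, check the cytometry standard and compare with a k-mer estimate, which will be rough for a pool.

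Hold annotation until this is settled, or alleles will look like gene family expansions. Aim for lower duplication with completeness within a point or so of 93%, without forcing the total to 510 Mb. If purging costs many genes, long reads from one beetle are the best fallback.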